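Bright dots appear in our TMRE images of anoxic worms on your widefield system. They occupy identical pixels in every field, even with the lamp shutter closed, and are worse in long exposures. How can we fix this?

Those are almost certainly hot camera pixels, which accumulate dark current during long exposures even without light.

- Check that the camera cooling is on and has reached its set temperature, and that the vents are clear.
- Average 10 to 20 dark frames at your imaging exposure, gain, binning and temperature, then subtract that from each image. This also works for existing data if you match the settings.
- Enable defective pixel correction if available, and mask any saturated pixels, which subtraction cannot rescue.
- Shorten exposures where possible, without raising illumination enough to damage mitochondria.

Correct anoxic and control images identically before thresholding, so the dots aren't counted as mitochondrial fragments. If cooling fails or the dots keep multiplying, send technical support a dark frame with its settings.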